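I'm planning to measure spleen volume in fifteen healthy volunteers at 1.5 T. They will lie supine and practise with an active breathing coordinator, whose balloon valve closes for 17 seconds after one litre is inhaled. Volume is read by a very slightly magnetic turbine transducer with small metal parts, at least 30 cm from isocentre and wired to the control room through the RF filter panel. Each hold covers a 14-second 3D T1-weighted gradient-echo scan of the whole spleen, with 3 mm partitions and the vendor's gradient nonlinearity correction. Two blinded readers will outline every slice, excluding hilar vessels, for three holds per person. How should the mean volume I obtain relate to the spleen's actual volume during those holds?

Let's follow the spleen through a hold. The diaphragm pushes it down as the litre is inhaled, the valve closes, and it sits nearly still while we scan for 14 of the 17 seconds. Oxygenation barely changes, but apnoea can trigger sympathetic contraction that expels stored blood. The spleen could therefore shrink by very roughly a few to ten percent, with some carryover between closely spaced holds. That would matter if we wanted resting volume. We want the volume during the holds, so any contraction is part of the true value, and modest change during acquisition just softens the edges.

Could the transducer spoil the image? The field disturbance from a small, weakly magnetic object falls roughly with distance cubed, so at 30 cm it is about a thousandth of that at 3 cm. Shifting a boundary by one pixel takes an offset of typically hundreds of hertz, which is implausible here. Its wiring passes through the filter panel, and residual radiofrequency noise would have to obscure a well-defined organ boundary to bias the volume.

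That leaves outlining. With 3 mm partitions we have dozens of sections through the spleen, so partial-volume errors at the edges are small and partly cancel. Gradient distortion is corrected and hilar vessels are consistently excluded.

We should expect the mean to closely match the actual spleen volume during those holds, to within roughly 5%. Report it as breath-hold volume after a one-litre inspiration.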